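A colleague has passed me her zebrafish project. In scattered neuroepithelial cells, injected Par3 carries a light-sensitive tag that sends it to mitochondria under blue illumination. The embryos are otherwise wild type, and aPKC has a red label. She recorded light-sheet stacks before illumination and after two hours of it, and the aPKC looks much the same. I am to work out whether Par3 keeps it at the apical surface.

Two matching stacks could mean that nothing happened, or that aPKC left and came back. I need the interval between them. I'll record every minute from the start of illumination, then less often after the first hour, scoring apical association and evenness separately.

It is tempting to say that the embryo's own Par3 covered the loss. Yet pulling away a tagged scaffold can destabilize complexes with the native protein still there. I'll titrate the injection and stain to see whether native Par3 moves too. A mutant wouldn't settle this, because it has had time to compensate.

Position also matters, since untagged neighbors may respond. I'll place identical cytoplasmic circles, clear of membranes and mitochondria, in successive cells on either side, take my reference where the signal reaches baseline, and summarize by embryo.

I'm borrowing this reasoning from fly Dishevelled, so it remains a hypothesis for Par3. I'll include dark, light-only and anchor-only embryos, check total aPKC and junction integrity, and seek the same result with another removal tool.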